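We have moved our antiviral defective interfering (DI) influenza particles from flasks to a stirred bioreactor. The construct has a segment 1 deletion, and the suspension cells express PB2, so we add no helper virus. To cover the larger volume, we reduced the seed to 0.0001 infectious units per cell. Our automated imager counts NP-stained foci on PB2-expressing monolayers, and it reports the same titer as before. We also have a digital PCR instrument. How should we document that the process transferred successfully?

Base the transfer on antiviral activity. Foci on PB2-expressing cells should form with or without the DI segment, just as plaques do. Your smaller inoculum may have let particles lacking it spread through successive rounds, leaving the titer intact but suppression more than tenfold weaker.

Run small reactors at tenfold intervals from 0.1 to 0.0001, and harvest each when its infectious titer peaks. On released particles, perform replicate reverse-transcription digital PCR for the deletion junction and segments 5 and 8. Calculate junction copies over mean reference copies. A decline with concordant references suggests loss of the segment. Screen all segments for further deletions by RT-PCR.

Then compare these harvests and your current batch with the flask material in non-complementing cells, challenging at a multiplicity of 0.01 so that differences remain visible. Read plaques on non-complementing cells. Pick the condition that inhibits best, backed by RNA content and titer, and confirm it at full scale. The evidence behind this explanation is indirect and limited, so your own comparison should settle the setting.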